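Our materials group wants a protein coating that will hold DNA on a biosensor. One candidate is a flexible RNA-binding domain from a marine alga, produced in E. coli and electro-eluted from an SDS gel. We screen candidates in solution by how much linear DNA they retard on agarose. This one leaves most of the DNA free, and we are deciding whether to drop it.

Compare RNase-treated and mock-treated portions against the same amount of DNA before rejecting the candidate. The reason follows from its history. The domain meets abundant RNA inside the bacterium, and some can accompany it through SDS electrophoresis. If RNA blocks a fraction b of the protein, then available protein = total protein × (1 − b). Were half blocked, you would need twice the loading for the same shift. Your screen therefore confounds affinity with occupancy. This model is plausible, but how widely it applies is unknown.

To reduce b, incubate each 500 ng with 0.5 units of RNase A plus 20 units of T1 at 37°C for 30 minutes before adding DNA.

The comparison requires that RNA disappears while protein stays dissolved. Verify both, using the spun supernatant, a nucleic acid gel and A260/280 (roughly 0.5–0.7 after fragment removal). If either condition fails, attempt anion exchange or column washes in 4–8 M urea followed by refolding.

It also requires that nothing else creates the band, so run DNA with matching RNase doses, and each portion without DNA. If those controls pass, rank the candidate by its treated titration.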